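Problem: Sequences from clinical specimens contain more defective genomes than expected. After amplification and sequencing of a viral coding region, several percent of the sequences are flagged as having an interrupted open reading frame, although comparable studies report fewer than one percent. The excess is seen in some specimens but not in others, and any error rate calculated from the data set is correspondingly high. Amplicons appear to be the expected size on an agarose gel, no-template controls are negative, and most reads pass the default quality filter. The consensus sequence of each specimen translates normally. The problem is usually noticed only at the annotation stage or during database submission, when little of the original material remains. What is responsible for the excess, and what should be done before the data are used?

The likeliest cause is base-calling error in marginal reads, especially false insertions or deletions that pass the default filter and vanish in the consensus. Sort the defects by type, position, specimen and run, then inspect the raw data behind a dozen of them.

- Frameshifts in homopolymers, near read ends or on only one strand indicate sequencing error. Trim more strictly, require support from both strands and resequence the existing amplicons. Overlapping peaks indicate mixed templates, which need further dilution.

- Scattered, cleanly read stops in low-titre or degraded specimens suggest template damage or amplification errors. Repeat with a proofreading polymerase at limiting dilution and sequence directly. Identical defects may be copies of one template.

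- Stops at tryptophan codons in sequences rich in G-to-A changes suggest APOBEC editing, particularly in retroviruses and hepatitis B. Screen with Hypermut and give these sites their own rate. Identical stops arise independently there, so merge repeats only with evidence of common descent. Cellular DNA can enrich them in retroviral samples, so treat RNA extracts with DNase.

- A defect that recurs in independent amplifications is probably real. Defective lineages can persist, probably because intact genomes supply the missing proteins. Keep it and annotate it. Outside editing hotspots, count an identical stop once per patient across all time points, unless deep sequencing makes independent recurrence likely.

Save the remaining specimen for cases that the raw data and stored amplicons cannot settle. Apply the same criteria to intact and defective sequences, then recalculate the rate. Never repair a frame merely to pass submission, and if defects remain unverified, flag them and report the rate with and without them.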